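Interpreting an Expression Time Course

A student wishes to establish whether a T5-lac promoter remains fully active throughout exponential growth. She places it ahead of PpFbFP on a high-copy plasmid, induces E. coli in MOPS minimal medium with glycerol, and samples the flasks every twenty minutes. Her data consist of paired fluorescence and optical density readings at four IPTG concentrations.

In balanced growth, constant promoter activity should yield constant fluorescence/OD. A declining ratio, however, need not imply a declining promoter. Abundant PpFbFP or EcFbFP can fade in minimal medium, particularly with glycerol, through degradation and perhaps through a shortage of flavin cofactor.

The student should therefore adopt iLOV and validate it against GFP, holding promoter, plasmid, host, medium and induction constant in aerated flasks. She subtracts the fluorescence/OD of nonexpressing cells to obtain c. Within the exponential window, the time slopes of ln(OD) and ln(c) give μ and s, and net fluorescence production per biomass equals c(μ + s). Comparing μ also exposes burden, since PpFbFP can lengthen doubling time on glycerol by roughly half.

A trend belongs to the promoter only when GFP reproduces it. Where the reporters diverge, immunoblots of equal biomass at three times help separate diminishing protein from protein that is present but dark. She should then work with a reporter that follows GFP. Because this behavior has been characterized in just one strain, each new system needs its own comparison.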